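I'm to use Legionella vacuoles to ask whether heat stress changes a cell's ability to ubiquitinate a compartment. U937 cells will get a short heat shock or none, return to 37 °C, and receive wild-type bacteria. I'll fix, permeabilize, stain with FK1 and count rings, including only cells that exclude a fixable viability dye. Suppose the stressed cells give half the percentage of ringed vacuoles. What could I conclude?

People will ask whether the heat simply killed the cells, but the viability dye keeps dead ones out of the count.

My own concern is that the treatment could change the backdrop against which I judge the signal. Raise the general brightness around an object and it becomes harder to pick out, with no loss from the object at all.

Heat stress tends to build up polyubiquitinated proteins throughout the cell, and FK1 will stain those too. Fewer visible rings could therefore mean brighter cytosol, and I'd be claiming a ubiquitination defect that might not exist. For heat shock this is only a suspicion. Even in ordinary U937 cells, some labs see masking and others don't, and intact cells usually score well, at about 55% to over 70% positive.

The drop alone wouldn't settle anything, then. I'll start with intact cells, but add dotA infections to both conditions and compare the cytosol at matched, unsaturated settings. I need wild type to be plainly different from dotA, and a rim as strong as those in unstressed cells to be visible against stressed cytosol.

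If bright cytosol hides the wild-type signal, I'll write "could not be reliably assessed in intact cells" and stain vacuoles isolated from postnuclear supernatants of both groups. The unstressed score should survive that handling, and dotA should remain negative. A gap that closes would point to masking. A gap that remains would justify investigating ubiquitination, timing or membrane damage, once I'd checked that I hadn't selectively lost fragile vacuoles from the stressed cells.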